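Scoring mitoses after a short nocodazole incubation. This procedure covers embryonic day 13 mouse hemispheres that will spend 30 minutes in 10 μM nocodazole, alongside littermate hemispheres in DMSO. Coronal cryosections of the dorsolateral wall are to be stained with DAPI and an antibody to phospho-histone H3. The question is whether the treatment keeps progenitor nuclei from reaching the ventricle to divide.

Most people would start by counting inside a 100 μm window. Expect that density to fall by roughly a quarter. However, this dose lengthens the apical surface of day 13 cerebral wall slices about 1.2–1.3-fold, enough by itself to lower density about 20%, and a window conceals this.

1. Photograph the whole ventricular edge in the matched sections you score, so that the same two landmarks are always visible.
2. Trace between them and divide treated length by DMSO length. Never borrow the slice figure, because results vary by lab and hemispheres may expand less.
3. If the edge is longer, multiply treated density by your ratio. This is a workable way to offset spreading along the trace.
4. Read any remainder with that single axis in mind. Spreading out of the section plane would also remove cells from view, so a small shortfall alone does not demonstrate impaired migration.
5. Record the ratio and both densities so that readers can see the adjustment, and use the corrected value in the comparison with DMSO.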